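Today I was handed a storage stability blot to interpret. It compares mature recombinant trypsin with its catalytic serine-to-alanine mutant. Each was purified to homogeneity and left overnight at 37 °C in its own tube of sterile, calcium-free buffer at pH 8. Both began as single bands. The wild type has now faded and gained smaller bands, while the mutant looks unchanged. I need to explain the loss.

Patterns like this arise when active trypsin molecules cut one another while inactive ones cannot. I would hesitate to assign fragments to self-cleavage in a cell lysate, especially with an unfamiliar splice variant, because other proteases can cut wild type and mutant alike. Here each tube holds one pure protein in sterile buffer, so that route is absent, and the intact mutant agrees. I will report ordinary autolysis, quantify the loss as one minus the ratio of final to initial intact signal, and recommend storing frozen aliquots in dilute acid.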